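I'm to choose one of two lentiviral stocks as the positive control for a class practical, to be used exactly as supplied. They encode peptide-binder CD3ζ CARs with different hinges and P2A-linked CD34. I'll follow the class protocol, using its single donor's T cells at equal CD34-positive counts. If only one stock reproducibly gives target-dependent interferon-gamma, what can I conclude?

Donor variation is the obvious worry, but both arms and the class use the same donor.

I am, though, counting a surrogate, which can stay positive when a later step fails. A P2A marker can look healthy while one of two similar CARs is barely present. In a hinge study that would masquerade as a design effect, and I'd want an anti-CD3ζ blot before normalizing.

To mislead me, however, it needs a conclusion that depends on why the response is absent. Mine doesn't, because the stocks will be used as supplied. Whether the silent one makes no receptor or a useless receptor, it would fail the students, and I'm measuring the very response they need. I'll normalize on CD34 as planned, and record the responding stock as the suitable control for this protocol.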